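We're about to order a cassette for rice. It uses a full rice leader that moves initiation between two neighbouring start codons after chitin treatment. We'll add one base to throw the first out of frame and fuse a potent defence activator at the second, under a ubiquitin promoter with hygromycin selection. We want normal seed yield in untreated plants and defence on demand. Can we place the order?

You are relying on a one-base edit to hold a powerful protein at zero. Minimal disabling changes tend to leave a trickle of activity, which matters whenever the response is sensitive to dose. Bacterial geneticists meet this with supposedly inert CRISPR interference guides, whose slight repression of ribosomal genes is enough to alter antibiotic survival.

Your trickle would be ribosomes missing the first start and translating the activator. I suspect that untreated plants would lose yield, and you might abandon a useful payload.

Order a version that also has a strong, adenine-rich Kozak context at the first start and about 15 extra nucleotides between the starts, keeping the interval indivisible by three. In the single leader where this is known, it takes both changes to suppress the leak, and induction persists. Yours may differ, so preserve any upstream reading frame or downstream hairpin it depends on. Before making plants, compare both designs and each single change using luciferase, with and without chitin. Look for resting output near that of reporter-free cells, with a clear induced rise.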